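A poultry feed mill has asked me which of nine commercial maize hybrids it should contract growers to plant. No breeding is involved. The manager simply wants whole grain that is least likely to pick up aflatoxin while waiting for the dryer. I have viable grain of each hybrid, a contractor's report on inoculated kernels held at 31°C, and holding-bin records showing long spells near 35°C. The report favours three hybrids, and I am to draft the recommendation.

Can I just endorse those three? Undried grain is alive, and its resistance can change with temperature. At bin heat, a favourite might accumulate as much toxin as the poorest hybrid, since the mould remains productive there. The evidence for such collapse comes from very few kinds of maize, so I cannot predict which, if any, will fail.

I will commission paired incubations of all nine at 31°C and 35°C, with everything else equal and a locally collected isolate. The order will specify triplicates on two occasions, spore counts, toxin measurements and known resistant and susceptible standards. It will also include killed grain at both settings, so that I do not mistake a struggling fungus for a good hybrid. Provided the standards separate at 31°C, a hot run in which they look alike must still be reported.

I will examine the hybrid-by-temperature interaction on a log scale and recommend whichever has the smallest peak mean. Since combines damage kernels, finalists also need a separate wounded test. Prompt drying stays in my advice regardless.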